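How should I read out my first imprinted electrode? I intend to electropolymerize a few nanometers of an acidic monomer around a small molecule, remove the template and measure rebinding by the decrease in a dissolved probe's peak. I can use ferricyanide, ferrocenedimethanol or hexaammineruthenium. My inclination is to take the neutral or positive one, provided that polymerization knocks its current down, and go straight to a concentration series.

Make the choice on the extracted film, since that is the surface your samples will meet. A thin acidic film can suppress all three probes while it holds the template, yet clearly hinder only ferricyanide afterwards. The other two may then miss most or all of the rebinding, so keep the anion among your candidates.

Make electrodes with and without template. Scan each probe by cyclic voltammetry on the bare surface, after polymerization, after extraction and after incubation, including incubations with no analyte. Express the incubation effect as (I₀ − I)/I₀, using the peaks just before and just after it. You want the probe whose imprinted signal rises most clearly above both the non-imprinted film and the blank.

Revise the film if those controls drop as much as the sensor does. Soften the extraction if all currents return to bare levels, or try fewer cycles or longer extraction if none recovers.

Use a neutral or cationic probe if it wins. If you have no time to compare them, begin with ferricyanide and a non-imprinted control.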